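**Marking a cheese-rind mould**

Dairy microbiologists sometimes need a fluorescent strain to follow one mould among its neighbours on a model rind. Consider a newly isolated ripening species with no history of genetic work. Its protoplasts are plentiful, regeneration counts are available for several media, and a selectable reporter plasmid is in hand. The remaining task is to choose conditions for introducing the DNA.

Select the sugar for the transformation buffer and PEG solution by counting transformants. Prepare mannitol, sorbitol and sucrose at 200 g/L in 50 mM Tris-HCl (pH 8.0) with 50 mM CaCl₂, and use each to make 20%, 40% and 60% PEG4000. Test the nine pairings in triplicate, with a single protoplast preparation, DNA dose and plating medium. Add 1.10 M sucrose for an equimolar comparison. Mannitol approaches saturation and needs warming, but should stay in the screen.

Borrowing a sorbitol recipe or adopting the best regeneration sugar can yield almost nothing. Regeneration measures only the return to growth, and a sugar that favours it may be tens of times worse during DNA delivery. Sugar and PEG must be varied together because a poor choice of either conceals the benefit of the other.

Mannitol with 40% PEG is the starting point for Ilyonectria, on limited evidence. For a rind mould it is simply one candidate. Verify the winning condition's colonies by PCR and fluorescence, and optimize the plates separately.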